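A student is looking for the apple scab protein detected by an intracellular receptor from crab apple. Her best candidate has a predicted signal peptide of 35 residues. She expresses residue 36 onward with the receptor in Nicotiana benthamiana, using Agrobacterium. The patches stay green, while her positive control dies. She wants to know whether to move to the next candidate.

**Does this result exclude the candidate?**

No. Predictions beyond about 30 residues may overshoot, and cutting a few residues too many can eliminate recognition.

**Would switching to the full-length protein settle it?**

A negative would still be inconclusive, since some effectors are detected only after signal peptide removal.

**What should she build?**

She should clone the entire coding sequence and make versions beginning at residues 1, 21, 26, 31 and 36 in one vector, each with a start codon. Repeatable necrosis from any version, occurring only with the receptor, indicates recognition.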